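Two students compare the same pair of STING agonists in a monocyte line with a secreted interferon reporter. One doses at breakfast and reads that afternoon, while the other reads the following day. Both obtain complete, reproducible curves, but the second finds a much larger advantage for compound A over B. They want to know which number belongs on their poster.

Question 1: Why might both be right?

Answer: The reporter accumulates. If A is slower, its EC50 can keep dropping after B's settles, widening the gap.

Question 2: How should they check?

Answer: They should run matched, full curves at 8 and 24 hours and compare log(EC50_B / EC50_A) between times across independent repeats. They should also track early STING phosphorylation at each agonist's EC80, noting when it was defined.

Question 3: What goes on the poster if the difference persists?

Answer: Each ratio appears with its time, alongside further readings showing whether it stabilizes.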